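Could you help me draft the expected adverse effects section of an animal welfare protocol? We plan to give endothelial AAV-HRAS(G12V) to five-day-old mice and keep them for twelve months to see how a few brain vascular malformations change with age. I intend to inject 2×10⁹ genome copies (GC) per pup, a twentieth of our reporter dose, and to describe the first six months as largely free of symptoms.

Apply for a dose-finding stage first, and base the adverse effects section on its outcome. Request small groups at roughly threefold steps from your reporter dose down to about 1×10⁷ GC, starting with the lowest, plus empty-vector controls.

A twentieth of a reporter dose cannot be presumed mild. In tamoxifen-treated Cdh5-CreERT2 pups injected on day 5, Cre-dependent AAV-PHP.V1-KRAS(G12D) causes dozens of brain malformations and early deaths at 1×10⁹ GC. Just 3×10⁷ GC gives about two, with survival to adulthood. Whether or not a special sensitivity of newborn endothelium explains this, burden and mortality rise with dose, and your HRAS vector needs its own calibration.

Specify daily checks after injection and through weaning, with humane endpoints for poor growth, seizures and other neurological signs. Record every death and euthanasia. Count lesions across whole brains at six weeks in some mice, and follow the others to twelve months, since reaching adulthood does not establish survival into later life.

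Remove the promise of six quiet months, and make the ageing cohort conditional on a dose that leaves most mice alive at a year with one to three lesions.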